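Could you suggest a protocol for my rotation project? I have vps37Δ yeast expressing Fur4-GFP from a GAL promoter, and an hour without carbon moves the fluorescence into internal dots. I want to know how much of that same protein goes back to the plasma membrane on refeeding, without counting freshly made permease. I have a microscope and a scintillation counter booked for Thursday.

Limit synthesis by promoter shutoff. Cycloheximide is the usual choice, but it prevents detectable Fur4 recycling in this strain.

Give galactose for 90 minutes and glucose for 20, then measure baseline uracil uptake. Starve for an hour and refeed with glucose alone. Image and assay at 3, 10, 30 and 60 minutes, reporting 100 × uptake / baseline.

Refeed a parallel sample with glucose plus 0.1 mg/ml cycloheximide as your blocked control. Once confirmed, that block also lets you distinguish slow internalization from increased recycling, because it removes the return traffic.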